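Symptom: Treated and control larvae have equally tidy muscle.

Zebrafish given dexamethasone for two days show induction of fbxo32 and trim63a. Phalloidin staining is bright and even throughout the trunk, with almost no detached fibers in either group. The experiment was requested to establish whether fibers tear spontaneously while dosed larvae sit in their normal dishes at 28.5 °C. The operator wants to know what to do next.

Accept the result and keep fixing larvae straight from their dishes. Low counts mislead when the goal is to compare fragility, because inactive larvae may never pull hard enough to detach weakened fibers. That goal calls for an hour awake at 39 °C before fixation. Your question concerns spontaneous tearing in normal housing, which direct fixation measures, and heating would add damage that does not belong in the answer. Finish scoring blind and report little or no detachment under routine conditions, without claiming that the fibers have normal strength.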